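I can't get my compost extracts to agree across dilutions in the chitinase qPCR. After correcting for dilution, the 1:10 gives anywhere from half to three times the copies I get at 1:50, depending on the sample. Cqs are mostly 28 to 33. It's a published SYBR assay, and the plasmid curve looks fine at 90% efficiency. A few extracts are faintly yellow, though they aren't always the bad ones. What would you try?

My best bet is imprecision at low copy number, with inhibition in some extracts. Inhibition makes the corrected 1:10 result lower, so it cannot explain those reading threefold higher, and colour is a poor guide to it. I would take six extracts covering both directions and work through these checks.

1. Test repeatability. Make two independent sets of dilutions in low-binding tubes with Tris and 0.05% Tween 20, transferring at least 5 µL, and run quadruplicates. Ratios that change between sets indicate noise, while agreement after this change suggests earlier pipetting error or DNA loss to plastic. Below about 20 copies per well, use more template.

2. Compare melts and run products on a gel. Degenerate chitinase primers can amplify other compost DNA despite a good plasmid curve. For extra bands or dimers, try annealing 2 to 4 °C higher or using less primer. Check that blanks are negative or at least five cycles later.

3. Spike about 100,000 plasmid copies into each dilution and into buffer alone. A delay above about one cycle indicates inhibition. Add BSA at 0.4 µg/µL, or use an inhibitor removal column if that fails.

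Then run everything in triplicate at the least dilute level that passes the spike test. If products remain mixed, change primers. If they look clean but are too scarce, pool and concentrate purified replicate extracts. If dilutions still disagree, deep-sequence a few products to see what fraction of reads is chitinase, since even a single band with a matching Sanger read can hide unrelated products that inflate the count.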